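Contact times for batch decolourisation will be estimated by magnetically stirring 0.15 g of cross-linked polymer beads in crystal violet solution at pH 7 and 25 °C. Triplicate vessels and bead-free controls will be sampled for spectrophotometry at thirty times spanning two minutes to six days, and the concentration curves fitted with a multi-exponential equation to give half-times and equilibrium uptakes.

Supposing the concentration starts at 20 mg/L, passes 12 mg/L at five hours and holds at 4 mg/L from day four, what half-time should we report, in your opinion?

Let's sketch the curve and mark what we are taking half of. The concentration falls from 20 mg/L to a plateau of 4 mg/L, so the total removal is 16 mg/L. Half of that is 8 mg/L, which leaves 12 mg/L in solution, and we pass that point at five hours. Reaching 10 mg/L would mark removal of half the initial dye, which is a different quantity.

Could our choice of equation move the answer? Multi-exponential fits can trade rate constants against amplitudes, so the individual components may be poorly defined. The overall half-time, though, depends only on the starting value, the plateau and the midpoint crossing. It would be sensitive to the model if we had to extrapolate the plateau, but we watch it hold from day four to day six. Even a plateau error of 0.5 mg/L would move the midpoint by only 0.25 mg/L. Any equation that follows these data must cross close to five hours.

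We might also wonder whether crystal violet is fading or sticking to the glass. To matter, that would have to account for an appreciable share of the 16 mg/L removed. Hydroxide-driven fading is slow at pH 7, the steady plateau argues against continuing degradation, and our bead-free controls measure both losses directly. Any correction is likely to be small.

So we should report an overall half-time of about five hours under these stirring conditions, defined as the time to half the equilibrium uptake. Alongside it we can give 80% removal at equilibrium, reached by about day four. That long tail matters for choosing contact times, since five hours removes only 40% of the starting dye.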